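A microscopist labelling DNA breaks would naturally assume that fewer fluorescent spots mean fewer breaks. But the labelling mixture also contains natural nucleotides, which the enzyme probably adds much faster than the dyed ones. Some ends receive no dye and go uncounted.

An analyst may similarly take an unidentified peptide to be absent. When the search list includes poor predictions, however, a wrong sequence of equal mass can claim that peptide's spectrum. The peptide was measured, but something else received the credit.

The mechanisms differ, but in both cases losing a contest looks like scarcity.

**Worked case**

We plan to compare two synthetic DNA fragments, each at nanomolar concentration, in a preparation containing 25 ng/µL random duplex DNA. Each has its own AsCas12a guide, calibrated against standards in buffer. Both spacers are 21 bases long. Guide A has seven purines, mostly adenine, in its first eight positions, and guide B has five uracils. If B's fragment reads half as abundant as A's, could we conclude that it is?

The samples contain rivals for a limited reagent, while the standards do not. Such a mismatch makes quantities read low. Sites carrying a PAM and a matching seed engage Cas12a, much as dark nucleotides engage the labelling enzyme or false entries capture spectra. Both fragments will probably be underestimated.

One might expect the errors to cancel, because random DNA presents both guides with equally frequent decoys. But guides differ severalfold in their sensitivity, for reasons not yet established. Purine-rich, low-GC seeds are usually hindered least, and pyrimidine-rich, particularly uracil-rich, seeds most. The supposed result could therefore arise from equal amounts of the fragments.

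Before interpreting it, recalibrate each guide in 25 ng/µL of the same background, using triplicates and subtracting no-target controls. Where possible, replace B with a guide having five or more purines and little GC in its first eight bases, and calibrate that in background too.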